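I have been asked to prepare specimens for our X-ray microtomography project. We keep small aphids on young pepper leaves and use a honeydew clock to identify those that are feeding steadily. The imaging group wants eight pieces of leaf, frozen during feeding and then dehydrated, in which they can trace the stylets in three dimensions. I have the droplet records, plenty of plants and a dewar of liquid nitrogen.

The scanner can only trace what is still in the tissue, so the pour matters most. If I aim at the insect for speed, I am likely to wash it off and drag the stylets out with it. I need the blade between the stream and the animal.

I will mount each attached leaf with its aphid hanging below and nothing obstructing the top. Once the droplets show steady feeding, I will pour nitrogen on the top face and immediately heap on powdered dry ice. Then I will cut the leaf into 95% ethanol at −78.5 °C, hold it for at least two days, move it to −20 °C for at least one more, and let it warm slowly in a foam box. Bodies usually snap off and leave stylets behind, so I must inspect the bare leaves too.

Even shielded, only one freeze in two or three is likely to retain stylets. Eight specimens means 16 to 24 freezes, plus spares for trimming. This approach comes from experience on thin melon leaves, with no measurement of the gain, so I will check a pepper batch before booking the scanner.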